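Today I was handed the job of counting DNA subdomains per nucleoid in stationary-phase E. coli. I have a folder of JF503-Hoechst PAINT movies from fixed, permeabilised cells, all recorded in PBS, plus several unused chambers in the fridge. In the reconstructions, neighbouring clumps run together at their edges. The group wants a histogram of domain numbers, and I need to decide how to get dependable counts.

These points come from fleeting binding events, and fewer photons mean more scatter, which can fuse neighbouring domains. Tuning my clustering cannot recover missing photons.

I will image the spare chambers in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0, expecting about a third less scatter than in PBS. I would instinctively skip thiols for PAINT, but this probe gets brighter in that mixture without its events shortening appreciably. Before counting, I will confirm brightness, unmerged precision and durations on the same cells in both buffers.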